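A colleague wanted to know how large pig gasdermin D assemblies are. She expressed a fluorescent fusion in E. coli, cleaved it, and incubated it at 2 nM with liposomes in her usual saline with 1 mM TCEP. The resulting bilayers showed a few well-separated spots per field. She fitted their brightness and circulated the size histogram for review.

Such histograms come only from protein that stays on the membrane, so failed assembly can go unseen. TCEP at 1 mM can suppress stable binding of nanomolar mouse gasdermin D. Labs disagree, and pig protein needs its own check. She should remove reductant from both protein and protease stocks, incubate with and without TCEP, and compare spots per area before interpreting sizes. If TCEP costs spots, she should drop it. Before protecting the cysteines, she should also test for S-acylation by hydroxylamine-dependent thiol capture, since bacterial expression does not exclude it.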